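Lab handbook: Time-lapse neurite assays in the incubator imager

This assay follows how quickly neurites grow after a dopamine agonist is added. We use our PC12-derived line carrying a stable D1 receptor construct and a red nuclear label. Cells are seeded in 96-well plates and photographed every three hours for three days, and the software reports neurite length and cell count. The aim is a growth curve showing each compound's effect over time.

Preparation begins in the stock flask. These cells release dopamine, which appears to activate their own D1 receptors, so they sprout even after stable selection. Normalizing to the first image cannot fix this, because vehicle wells keep growing and leave less room to see an agonist act.

1. **Keep 10 µM haloperidol in every passage, ideally from transduction.** It prefers D2 but also blocks D1 at this dose. Use collagen I and RPMI with 10% horse serum, 5% fetal bovine serum and glutamine.
2. **Seed the imaging plate in haloperidol.** This protects the baseline while cells attach.
3. **Wash thoroughly the next day.** Leftover antagonist makes agonists look less potent.
4. **Switch vehicle and agonist wells to 10 µM reserpine for the entire recording.** It depletes dopamine by blocking uptake into vesicles. Without it, sprouting resumes after the wash.
5. **Add compounds and image for 48–72 hours.** Include 10 µM SKF81297, which should restore growth within 48 hours and shows that quiet wells are not simply poisoned.
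6. **Subtract at each time point.** The response is neurite length per cell with reserpine plus agonist, minus that with reserpine plus vehicle.

Before your first full run, pilot the wash count and any reserpine pretreatment, aiming for healthy cells, a low baseline and a strong response. Measure how far untreated D1 cells outgrow parental cells. Reserpine and SCH-23390, each alone at 10 µM, should suppress the excess. If only SCH-23390 does, suspect incomplete depletion or constitutive receptor activity. Agonist-restored growth should be inhibited by 10 µM U0126 but not by 30 µM H89, as expected for signaling through MEK.

These doses come from one line at single concentrations and are not validated for ranking potency. The role of the cells' own dopamine is inferred from drug effects.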